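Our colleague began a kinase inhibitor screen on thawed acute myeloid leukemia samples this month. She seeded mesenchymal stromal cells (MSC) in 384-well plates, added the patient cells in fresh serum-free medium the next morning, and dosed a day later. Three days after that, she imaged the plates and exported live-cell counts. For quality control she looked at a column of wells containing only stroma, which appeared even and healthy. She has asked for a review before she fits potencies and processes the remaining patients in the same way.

The control column cannot vouch for these plates. Primary leukemia cells arriving in fresh serum-free medium can make the MSC layer detach while stroma-only wells stay perfect. Holes develop into dense mixed clumps, the software cannot separate the nuclei, and fitted potencies may have little to do with the drugs. Myeloid samples may be especially prone.

Before fitting, she should open the coculture images and check vehicle wells for low MSC counts and scattered replicates. Screens with strong detachment need repeating. Even if these plates are clean, she should suspend all future samples in MSC-conditioned medium, because one good run does not predict the next.

That means starting separate MSC dishes in growth medium about six days before each thaw. With three days to go, at roughly 70% confluence, she should rinse them with PBS and replace the medium with her serum-free screening medium. With one day to go, she should seed washed MSC into the plates in 30 µL of fresh screening medium per well.

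On the morning of the thaw, she should harvest the dish medium, spin out detached MSC, and use the supernatant at once, undiluted, to suspend the patient cells. She then gently adds 15 µL on top of the existing 30 µL, making one third of the total conditioned. The required density is the desired cells per well divided by 15 µL. After 24 hours she inspects the cocultures and doses in minimal volume, then images and inspects again 72 hours later.

These 384-well volumes are an untested adaptation, so she should titrate cell numbers for a continuous layer and separable nuclei. Detachment should become less frequent, but the size of the gain is uncertain. Running several samples in both media will let her check it, and confirm that final viability and potencies agree as closely as ordinary repeats wherever both layers survive.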